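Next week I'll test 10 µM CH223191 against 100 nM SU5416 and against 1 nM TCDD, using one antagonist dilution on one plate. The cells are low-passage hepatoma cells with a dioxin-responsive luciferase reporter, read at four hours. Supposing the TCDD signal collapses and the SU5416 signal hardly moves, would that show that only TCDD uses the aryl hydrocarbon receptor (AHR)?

Most people would suspect a spoiled antagonist, but the same dilution blocking TCDD would rule that out.

The weak link is extending a control from one activator to another. Inhibitors can discriminate among ligands of a single receptor, so different sensitivities don't establish different pathways. Your TCDD wells would validate blockade of TCDD only, and you could end up hunting a second pathway needlessly.

SU5416 depends on AHR, yet in this assay it can give nearly its full signal with CH223191 present. We don't know the mechanism, and other groups' experience is mixed, so verify it in your system.

Run an SU5416 dilution series, extending below its EC50, with and without 10 µM antagonist. Inhibition confined to low doses points to competition, whereas little shift throughout points to ligand selectivity. Then answer the receptor question with AHR-deficient and wild-type cells, confirming any loss of induction in cells lacking AHR's partner, ARNT.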